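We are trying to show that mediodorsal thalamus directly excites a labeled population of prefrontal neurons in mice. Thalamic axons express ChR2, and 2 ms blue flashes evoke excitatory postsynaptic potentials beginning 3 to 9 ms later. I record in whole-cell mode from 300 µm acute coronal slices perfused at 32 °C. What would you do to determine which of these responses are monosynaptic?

The choice of drugs depends on the preparation. In a living mouse with strong light through a craniotomy, direct responses survive topical tetrodotoxin (TTX) alone, making 4-aminopyridine (4-AP) an unnecessary convulsant. You are recording in acute slices, where TTX normally abolishes light-evoked release, so the standard combination is appropriate.

Record a stable baseline, then wash in 1 µM TTX. Confirm that depolarizing current no longer triggers action potentials, and expect the light response to disappear. Keeping TTX present, add 100 µM 4-AP and repeat the flashes after several minutes. Blocking potassium channels lets ChR2 depolarize the terminals enough to release transmitter, while intervening neurons remain unable to fire.

Count responses that return as monosynaptic. They may be later or smaller than at baseline. Describe cells without recovery as having no detectable direct input, because rescue can miss weak connections. In some recordings, add NBQX and AP5 at the end to verify glutamatergic transmission, and check that no prefrontal cell bodies express ChR2.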